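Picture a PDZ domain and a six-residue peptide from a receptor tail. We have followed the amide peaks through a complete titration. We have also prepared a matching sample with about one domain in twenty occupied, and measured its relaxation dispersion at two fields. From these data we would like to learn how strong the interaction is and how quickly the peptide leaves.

Look at the final titration spectrum. Are the groove's peaks still dim? Even this little peptide may shuffle between bound poses, making the complex relax quickly. Force both states to share R2, and the computer explains your curves with too little complex. The shifts come out right while Kd can be an order of magnitude high. That is a risk known from one domain, so compare with your own titration.

Instead, add the titration Kd, total sites P and total peptide L to get S. Freeze the bound fraction at [S − √(S² − 4PL)]/(2P), and let your Bloch-McConnell fit find each state's R2.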